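When you test surface display of an autotransporter fusion by treating whole cells with proteinase K, it is natural to count any fusion loss as exposure as long as OmpA survives. But OmpA can stay nearly intact while a soluble periplasmic protein is lost. In E. coli MC1061 expressing a Myc-tagged nanobody fused to the Hbp β-domain or to the IgA protease β-core (starting at residue 1245), digestion with 100 µg/ml proteinase K for 30 minutes at 37 °C barely affects OmpA, yet removes nearly half of the periplasmic chaperone SurA.

That background changes how fusion loss reads. The Hbp fusion is almost fully digested, far beyond SurA, and stains on the surface with anti-Myc antibody. The well-expressed IgA protease fusion falls by nearly half, much like SurA, and gives no surface staining. SurA drops equally with both fusions, so SurA loss does not itself mean that display has failed.

One possible explanation is that the fusions destabilize the envelope and let the protease reach internal protein, although handling or digestion could itself make cells leaky. Why OmpA is spared isn't established. Nor is the location of the digested IgA protease fusion, and a hidden epitope can also give negative staining, so treat its display as not demonstrated rather than ruled out.

Don't expect a fixed background. With the natural Hbp passenger as cargo, OmpA is unaffected and SurA falls by only about a fifth, even with a construct that impairs growth. The size of the gap isn't established for other strains, cargoes or digestion conditions, so don't assume OmpA alone is sufficient there. When a protease-sensitive soluble periplasmic marker is fully retained, the usual reading of fusion loss as exposure still holds.

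An approach that works is to split each induced culture into mock-treated and digested portions, stop digestion with PMSF, and measure the fusion, OmpA and SurA in those same samples. Follow this with immunofluorescence on unpermeabilized cells. If SurA drops substantially, digest uninduced cells alongside before blaming the fusion, and try weaker induction or gentler digestion first, though neither is an established remedy.

However intact OmpA looks, count fusion loss as evidence of surface display only when it clearly exceeds that of a soluble periplasmic marker in the same cells, and confirm it by surface staining.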